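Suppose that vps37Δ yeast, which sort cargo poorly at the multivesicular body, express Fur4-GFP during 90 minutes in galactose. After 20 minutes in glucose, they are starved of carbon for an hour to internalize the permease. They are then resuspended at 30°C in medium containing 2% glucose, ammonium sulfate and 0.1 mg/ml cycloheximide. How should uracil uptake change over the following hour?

Begin by noticing that recovery takes place under an inhibitor. Such additions are meant to simplify interpretation, but they may also disturb the molecules already present, so predictions drawn from untreated cells need not hold.

From the genotype alone, one would expect unsorted Fur4 to return and uptake to climb. In fact, uptake stays low, because cycloheximide prevents detectable Fur4 recycling in this mutant. This cannot be deduced from the drug's action on ribosomes, and its mechanism is unknown. The flat curve proves neither that the strain is unable to recycle nor that recycling needs a newly made protein.

To see the return, refeed half of the starved culture without cycloheximide, trusting glucose repression to limit synthesis. Assay both halves at 3, 10, 30 and 60 minutes, and calculate 100 × uptake / pre-starvation uptake. Only the drug-free half should recover.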